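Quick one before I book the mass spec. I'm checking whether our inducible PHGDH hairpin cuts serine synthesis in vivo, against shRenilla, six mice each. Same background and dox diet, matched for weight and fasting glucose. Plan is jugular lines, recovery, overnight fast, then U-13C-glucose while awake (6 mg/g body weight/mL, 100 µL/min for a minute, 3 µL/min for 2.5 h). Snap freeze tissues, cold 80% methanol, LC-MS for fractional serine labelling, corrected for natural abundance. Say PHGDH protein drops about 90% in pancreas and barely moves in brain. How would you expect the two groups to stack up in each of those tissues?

Taking a 25 g mouse, I read your infusate as 150 mg/mL, giving a 15 mg prime and then 0.45 mg/min, or 18 mg/kg/min. That is comparable to fasting glucose production, so roughly half the plasma glucose should be labelled. The glucose pool turns over in tens of minutes, comfortably within 2.5 hours.

Unequal glucose enrichment could mimic a difference in synthesis, but it would take a lot. To halve enrichment from 50% to 25%, endogenous glucose production would have to triple in the knockdown mice. That is implausible with weight-scaled dosing and matched diet, background and fasting glucose. Measuring glucose enrichment in terminal plasma will let you normalise any small differences.

Exchange with circulating serine matters more for the size of the effect. The pancreas imports amino acids rapidly for protein synthesis, so unlabelled serine dilutes its own product, while labelled serine made elsewhere supplies a floor. Residual PHGDH can also carry more than its proportional share of flux. Both could soften the decrease, but erasing it would require imported label to dominate and remain unchanged, and a systemic hairpin should reduce synthesis in other peripheral tissues too. Serine labelling in the same plasma sample will help you judge that contribution. The brain makes much of its own serine and exchanges it relatively slowly with blood, so it is fairly well insulated.

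I would expect lower fractional serine labelling in shPHGDH pancreas than in shRenilla pancreas, probably by less than the 90% protein loss, and similar labelling in the two groups' brains. Brain will probably label more strongly, with pancreas perhaps at only a few percent as a rough estimate. Report M+3 alongside M+1 and M+2, since exchange with glycine and one-carbon units redistributes the label. Go ahead and book the instrument.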